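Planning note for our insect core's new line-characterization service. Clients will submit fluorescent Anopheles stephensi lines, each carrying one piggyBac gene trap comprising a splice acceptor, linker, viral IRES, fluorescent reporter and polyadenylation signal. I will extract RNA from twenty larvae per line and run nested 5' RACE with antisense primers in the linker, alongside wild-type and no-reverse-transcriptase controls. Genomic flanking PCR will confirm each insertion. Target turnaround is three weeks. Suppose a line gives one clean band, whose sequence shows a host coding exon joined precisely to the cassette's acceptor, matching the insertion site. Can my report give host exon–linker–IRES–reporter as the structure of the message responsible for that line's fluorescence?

A precise exon–acceptor junction that matches the genomic insertion is strong evidence of real splicing. Genomic contamination would retain the intron, the controls address nonspecific amplification, and a template-switching artifact is unlikely to reproduce both the splice site and the right locus. With one insertion per line, I can also set aside a second cassette as the source of fluorescence.

But my primers sit in the linker, so I recover only messages that contain it, and I read nothing downstream. The IRES and reporter in my proposed structure would come from the construct map. A single clean band cannot exclude other messages that lack my primer sites.

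Could one of those produce the fluorescence? The host donor could splice to a cryptic acceptor late in the IRES or near the start of the reporter, removing the linker and giving an in-frame fusion or another message translated by ordinary cap-dependent initiation. Viral IRES activity depends strongly on the host, and commonly used mammalian viral elements often work poorly in insects. Nothing here establishes that this one works in Anopheles stephensi. If it is weak, selecting fluorescent lines would actively enrich for insertions that bypass it. I could then sequence a real but reporter-silent transcript while missing the productive one, with every control behaving perfectly.

I cannot say how often that happens with this cassette, but the mechanism is credible and directly undermines the claim. Moving the nested RACE primers into the reporter, with reverse transcription primed downstream of them, uses the same RNA and should fit within three weeks. I will do that and sequence every product across its full length. A bypass product would be a competing source, while finding only the intact structure would support it without proving translation.

On linker-primed RACE alone, the risk of naming the wrong message is too high. I can report the trapped gene and splice junction, and will describe reporter-containing transcripts only from the reporter-primed result.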